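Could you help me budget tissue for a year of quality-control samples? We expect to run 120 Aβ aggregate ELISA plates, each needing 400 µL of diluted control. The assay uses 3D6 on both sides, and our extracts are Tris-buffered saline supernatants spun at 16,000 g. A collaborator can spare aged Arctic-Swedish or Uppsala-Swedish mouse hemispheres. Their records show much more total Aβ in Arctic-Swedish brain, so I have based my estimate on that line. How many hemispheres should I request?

Settle the source first, because it determines the number, and total Aβ may point you to the poorer one. Arctic-Swedish plaques are dense and should mostly pellet. Uppsala-Swedish Aβ aggregates rapidly into diffuse deposits, which homogenisation appears to disperse into pieces that survive a 16,000 g spin. I would expect that line to go further in your assay, despite having less Aβ and probably fewer small oligomers. At 100,000 g, I would favour Arctic-Swedish instead. The evidence is narrow and the mechanism unproven, so base your request on a pilot.

1. Obtain a little tissue from each line, preferably from several animals of the age you will use.
2. Bead-homogenise at 1:5 in Tris-buffered saline and spin for one hour at 16,000 g and 4 °C. Record the supernatant volume and scale it to one hemisphere, calling this V.
3. Spin part of each supernatant at 100,000 g. Assay both fractions in dilution series to obtain C16 and C100.
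4. Find the dilution factor D at which the 16,000 g fraction gives your desired control signal. Choose the line with the larger V × D, which is the working control obtained per hemisphere.
5. You need 120 × 0.4 mL, or 48 mL. With V in millilitres, request 48/(V × D) hemispheres, adding a margin for repeats and rounding up.
6. Calculate the sedimentable share, 1 − C100/C16. If it is high, much of your signal is in suspended particles. Keep homogenisation constant, mix the pool throughout dispensing, and do not clarify it again, since that could discard the yield you budgeted for.
7. Compare the first and last aliquots, and compare fresh with thawed extract. Revise D if freezing costs signal. Stability over a year needs its own checks.

Repeat the pilot if you change antibodies, because another pair may recognise this material differently.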